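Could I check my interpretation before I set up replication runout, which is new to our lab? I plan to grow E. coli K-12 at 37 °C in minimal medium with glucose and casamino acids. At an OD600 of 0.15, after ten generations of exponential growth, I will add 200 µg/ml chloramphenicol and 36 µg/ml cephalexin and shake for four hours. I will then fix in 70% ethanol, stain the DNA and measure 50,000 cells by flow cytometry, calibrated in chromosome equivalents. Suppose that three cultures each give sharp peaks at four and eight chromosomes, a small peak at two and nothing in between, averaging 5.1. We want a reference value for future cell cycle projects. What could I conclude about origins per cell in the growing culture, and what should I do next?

The tempting reading is 5.1 origins per cell. For that to hold, we need existing forks to finish, division to stop, and new initiation to stop as soon as the drugs go in.

Sharp peaks with nothing between them argue strongly against stalled forks, and the absence of three, five, six or seven chromosomes suggests that origins within a cell fire together. Ten exponential generations and a low OD make unbalanced growth unlikely. Division escaping cephalexin would lower the count, and doublets would raise it, but neither is particularly suggested by a pattern so plausible for this medium.

The initiation block is less secure. Runout is normally interpreted using rifampicin, which stops transcription, including that needed at a late step of initiation. Chloramphenicol stops translation, so cells that already have enough initiation protein may still fire their origins after we add it, though some labs find higher counts than with rifampicin and others don't. If all four origins in such a cell fire and finish, it lands neatly in the eight peak. We would see sharp peaks and an inflated mean, and three cultures would reproduce the same bias. Our high dose doesn't settle this, because even complete translation arrest cannot block a step that needs no new protein.

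So we could conclude that cells finish with 5.1 chromosomes on average under this treatment, consistent with synchronous initiation and overlapping replication rounds. We should treat that as a probable upper estimate of origins per growing cell, and hold off adopting it as the reference.

Next, let's split each of three exponential cultures between our chloramphenicol treatment and rifampicin at about 300 µg/ml, with identical cephalexin and processing. We would expect rifampicin to give fewer eight-chromosome cells and a lower mean. We can be moderately confident of that direction, but can't predict the size of the difference. Provided the rifampicin samples also run out to clean peaks, theirs is the value we should carry into future projects.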